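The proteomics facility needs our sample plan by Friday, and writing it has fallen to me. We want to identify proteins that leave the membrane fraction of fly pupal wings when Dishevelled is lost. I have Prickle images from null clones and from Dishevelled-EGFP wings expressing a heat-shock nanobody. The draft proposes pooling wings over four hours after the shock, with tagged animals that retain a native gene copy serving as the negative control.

That negative control could erase our best hits. Trapping the tagged pool can dislodge Prickle despite a normal amount of native Dishevelled, so both groups may respond. I will use heated nanobody flies lacking the target, plus heat-only and unshocked groups. Evidence for dominance covers only one native copy, so I will image zero, one and two copies and locate the untagged protein.

Pooling is equally risky, because Prickle can rejoin membranes inside an hour. Fractionation would count it as retained even if unpolarized. Null tissue is no shortcut, as Prickle largely stays put there.

Before booking, I will shock for 90 minutes at 38°C and stain at once and every hour, checking total Prickle, E-cadherin and actin alongside. Small batches will then be frozen at peak release.

Untagged parts of mosaic wings are also doubtful controls, since release travels distally. When validating hits with protease cleavage, I will track cytoplasmic intensity outward with a fixed circle, average each wing, and compare against cells beyond the spread.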